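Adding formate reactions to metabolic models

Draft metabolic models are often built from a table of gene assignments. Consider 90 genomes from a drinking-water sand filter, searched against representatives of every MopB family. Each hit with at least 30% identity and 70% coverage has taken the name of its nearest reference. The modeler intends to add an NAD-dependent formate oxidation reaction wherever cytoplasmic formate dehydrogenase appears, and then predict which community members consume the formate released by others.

Every supporting sequence must be examined for its metal ligand before the reaction is added. Nqo3/NuoG of complex I retains the enzyme's fold and iron-sulfur domains without its catalytic cofactor. Similarity scores barely register the missing ligand, so NuoG can take the wrong name even when its own family is represented. The model would then contain false formate consumers.

Begin with nucleotide searches and translate complete genes, because annotation often cuts proteins short at selenocysteine. Align all candidates, whatever their scores, with characterized catalytic and cofactor-less references. A known structure identifies the metal-ligand column and separates it from the iron-sulfur cysteines. Sequences with cysteine or selenocysteine there are retained, well-aligned sequences with neither are excluded, and fragments or ambiguous cases are unresolved. A tree and the neighboring genes provide a cross-check. Many models with complex I but no NuoG suggest misassignment and a need for broader references.

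Record the excluded fraction, for which no dependable general value exists. Run the simulations with retained sequences alone, then with unresolved ones added. Substrate, activity and reaction direction remain assumptions in both versions.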